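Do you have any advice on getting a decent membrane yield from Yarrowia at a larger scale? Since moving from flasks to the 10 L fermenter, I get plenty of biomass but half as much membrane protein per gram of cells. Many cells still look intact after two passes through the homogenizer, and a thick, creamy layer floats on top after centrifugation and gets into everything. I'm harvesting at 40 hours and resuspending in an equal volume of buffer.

Your main loss is probably incomplete breakage. By 40 hours the cells are likely stationary and tough, and the cream is lipid, which Yarrowia stores when nitrogen runs out before carbon.

Harvest in late exponential phase, probably at 18 to 24 hours, keeping oxygen above 30%. If fat persists, add ammonium sulfate or reduce the sugar. Resuspend in three to four volumes of buffer with protease inhibitors and try four passes at 1,500 to 2,000 bar, if your machine allows, chilling between passes. Aim for 80% breakage under the microscope, and fall back on 0.5 mm glass beads.

After a cold 3,000 g spin, skim the fat and pour through muslin before pelleting membranes. Meanwhile, rebreak some current debris: if it releases plenty of membranes, breakage is your bottleneck.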